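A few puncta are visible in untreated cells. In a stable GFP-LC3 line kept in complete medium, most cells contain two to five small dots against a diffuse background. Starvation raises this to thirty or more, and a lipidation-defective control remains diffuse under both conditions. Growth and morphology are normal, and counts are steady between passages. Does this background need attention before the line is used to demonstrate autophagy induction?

No, two to five puncta per cell is normal basal autophagy. The diffuse lipidation-defective control argues against GFP-LC3 aggregation, and a rise to thirty or more gives you plenty of range, so use the line as it is.

Report puncta per cell, since scoring cells as simply positive or negative would count most untreated cells as positive. Keep imaging and detection settings fixed, and score around 50 to 100 cells per condition in each of three independent experiments. Similar confluence and a consistent feeding schedule will keep the baseline steady.

For the induction experiment itself, include fed and starved cells with and without 100 nM bafilomycin A1 for the last two hours. More puncta in starved than fed cells when degradation is blocked shows that autophagosome formation has increased.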